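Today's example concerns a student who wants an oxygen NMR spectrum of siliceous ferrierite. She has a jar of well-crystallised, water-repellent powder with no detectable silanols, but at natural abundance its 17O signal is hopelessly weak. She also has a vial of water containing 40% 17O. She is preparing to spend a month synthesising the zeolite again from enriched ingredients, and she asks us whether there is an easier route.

She can stir the powder in excess enriched water for a week at room temperature. Water-repellent frameworks still admit traces of water, and their bonds open and close, taking in new oxygen while diffraction and silicon spectra barely change. Expect ferrierite to exchange roughly a tenth, giving about 4% enrichment, whereas chabazite may approach half. Preparations vary, so she should dry the powder, compare its short-flip-angle signal per milligram with a known standard, and confirm framework incorporation by triple-quantum MAS. Remember that this runs both ways: ordinary water will take her label out again.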